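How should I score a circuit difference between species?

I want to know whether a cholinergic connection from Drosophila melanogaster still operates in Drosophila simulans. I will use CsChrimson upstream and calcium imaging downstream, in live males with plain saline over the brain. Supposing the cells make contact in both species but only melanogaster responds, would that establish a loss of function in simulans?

No. Inhibition might be covering the simulans response. It does exactly that in male melanogaster aDNs, which receive LC10a contacts yet look unresponsive in saline.

Treat both species with picrotoxin (150-300 µM) and CGP54626 (50 µM) for 15 minutes, then repeat your stimulation without washing out, recording from the same dendrites. To rule out spontaneous firing, require events that track the light and are absent with vehicle alone and in drug-treated animals never fed retinal. Report a recovered signal as a pathway revealed by disinhibition. For continued silence, verify stimulation in a known target and call the comparison inconclusive.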